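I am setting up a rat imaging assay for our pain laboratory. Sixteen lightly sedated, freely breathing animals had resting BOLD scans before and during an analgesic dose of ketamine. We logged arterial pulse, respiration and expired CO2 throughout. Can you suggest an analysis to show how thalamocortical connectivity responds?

Pulsation and breathing leave spatial patterns in BOLD images that recorded traces only partly predict. A drug that amplifies them can appear to connect regions. Human ketamine data can show largely increased coupling after physiological or tissue correction, yet largely reduced coupling once independent component analysis (ICA) noise is removed. Whether sedated rats behave likewise is uncertain, so make the comparison yourself.

Begin by checking how much dosing shifted your traces. Decompose every run with spatial ICA and review maps, spectra and time courses from both periods. Regress the noise components jointly with your physiological terms and 24 motion terms, after high-passing all series at 0.01 Hz. Rerun with just ICA, just physiology and just tissue signals, retaining motion throughout.

Next, pad the tissue model with ICA and physiological regressors whose Fourier phases you have randomised until |r| < 0.1 against the originals. Matching ICA this way would implicate regressor number.

Test Fisher z differences across rats with false discovery rate control, and report where pipelines agree. Favour ICA unless physiology barely moved, when it might overclean.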